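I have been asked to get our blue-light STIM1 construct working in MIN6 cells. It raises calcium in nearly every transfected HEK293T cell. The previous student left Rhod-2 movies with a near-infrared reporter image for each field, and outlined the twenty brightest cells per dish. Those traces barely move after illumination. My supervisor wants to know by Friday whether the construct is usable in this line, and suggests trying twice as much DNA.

I should plot (F − F0)/F0 against reporter brightness for every positive cell, however faint or unresponsive, before adding DNA. This actuator borrows the cell's own Orai channels, and in a β-cell line more actuator can mean less response, despite its reliability in HEK293T. Those twenty cells could be our worst performers. The evidence is narrow, so MIN6 needs its own plot. If it slopes downward, I will put species-matched Orai on the same transcript and check that bright cells recover. Responses should then depend little on expression.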